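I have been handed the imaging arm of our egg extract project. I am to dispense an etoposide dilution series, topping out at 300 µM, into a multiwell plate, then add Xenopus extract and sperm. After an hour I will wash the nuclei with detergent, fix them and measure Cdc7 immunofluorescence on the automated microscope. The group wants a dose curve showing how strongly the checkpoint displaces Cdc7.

If I load the drug first, the sperm will decondense in it. Topoisomerase II arrives quickly at that stage, and etoposide will trap it. At the top dose I should expect undersized nuclei with little Cdc7, probably because assembly and import suffer. I could get a convincing curve that has nothing to do with the checkpoint. Dividing by nuclear area would not fix it, because the recruitment itself has changed.

So the plate needs two dispensing rounds. I will start extract and sperm at 23 °C, inspect a spare well for formed nuclei, and deliver drug or vehicle at around 30 minutes. I cannot wait much longer, because replication will be starting, and I must reset that time for each extract.

I also want top-dose wells treated at 0, 15 and 30 minutes, each with and without 5 mM caffeine. I will stop them 40, 60 and 90 minutes after the sperm went in, so that I compare nuclei of equal age.

The images give me size and Cdc7. From parallel tubes I will blot chromatin for topoisomerase II, Cdc7, PP1 and Mcm4. Waiting should preserve size and Cdc7 while reducing trapped topoisomerase. I need a separate checkpoint marker too, or a flat curve might just mean that the drug failed.

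For Mcm4, I will split the band into equal top and bottom halves and take 100 × top signal / total signal. If caffeine restores that number in early samples while Cdc7 stays dim, I have two effects to report. The Cdc7 loss is checkpoint-independent, and it probably lets checkpoint-recruited PP1 overcome a kinase that is usually in surplus.

Other labs get mixed results, and I do not know how far the problem extends to lower doses. Anyone using these notes should run the timing wells before committing a whole plate.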